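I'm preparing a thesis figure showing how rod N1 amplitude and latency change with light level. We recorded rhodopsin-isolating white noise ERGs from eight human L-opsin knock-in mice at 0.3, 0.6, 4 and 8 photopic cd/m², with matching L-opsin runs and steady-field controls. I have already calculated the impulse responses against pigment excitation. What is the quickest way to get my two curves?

Normally you would find a trough and then a peak, but at 4 and 8 cd/m² that trough may be an inverted cone-like P1. Around 2.5 to 10 cd/m², rhodopsin responses can mirror L-opsin responses at almost equal size.

Classify polarity first. Compare each trace with your noise control, then use signed correlation against the 0.3 cd/m² rod response and the same-level L-opsin response multiplied by −1. Build your curves from rod-shaped traces only. Display inverted ones separately, unflipped and never as zeros. Other labs' findings vary, so confirm the range in your mice.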